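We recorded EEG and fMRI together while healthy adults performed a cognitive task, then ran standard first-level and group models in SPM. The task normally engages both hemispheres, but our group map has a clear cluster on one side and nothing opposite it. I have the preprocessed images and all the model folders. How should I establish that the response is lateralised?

First check that the silent region was analysed at all. Overlay the group mask and every first-level mask on the anatomy, calculate the fraction of the region included, and inspect each mean functional image for dark patches.

EEG equipment, probably its cables, can dim nearby cortex. SPM by default retains only voxels above 80% of the global mean in every volume, and the group model requires them in everyone. One participant can therefore leave a hole that no statistical threshold will fill.

If excluded cortex retains signal, take each participant's normalised, smoothed mean image, M, and average these to obtain G. Multiply their smoothed volumes by G / M, guarding against near-zero denominators, and refit both levels. A drop shared by everyone persists, so for remaining holes, lower the intensity threshold and supply an explicit brain mask.

Evidence for rescaling is thin, so confirm coverage and check whether activation tracks attenuation, 1 − M / G. Compare temporal signal-to-noise between hemispheres, then test homologous regions directly with matched coverage. Report cortex without usable signal as not assessable.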